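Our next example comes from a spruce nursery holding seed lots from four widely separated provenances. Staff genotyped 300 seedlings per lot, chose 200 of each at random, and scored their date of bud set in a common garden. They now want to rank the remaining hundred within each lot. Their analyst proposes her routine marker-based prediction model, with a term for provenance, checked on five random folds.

Should we object? Recall when fixed structure terms become hazardous: the population being ranked contributes no phenotypes to training. Then a population factor can discard useful information from the other populations, principal component slopes can extrapolate, and random folds hide both failures.

Now look at who was scored. Every lot supplies 200 training seedlings, drawn at random from the same material as the candidates. Each provenance mean is estimated directly, and nobody is predicting into unfamiliar ancestry. Random folds resemble the real task.

So she should go ahead. She adjusts bud set for garden blocks and fits genomic BLUP, y = μ + provenance + u + e, with the covariance of u proportional to the genomic relationship matrix. She ranks candidates on predicted u within each lot. She also calculates validation correlations within lots, so that provenance differences don't inflate them.

Expect much the same accuracy with or without the provenance term. Reports on such terms are mixed, and you can check by running both versions on the same folds.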